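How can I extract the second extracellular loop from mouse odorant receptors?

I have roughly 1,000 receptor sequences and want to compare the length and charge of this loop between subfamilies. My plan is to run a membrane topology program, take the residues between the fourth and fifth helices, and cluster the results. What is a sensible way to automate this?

Most people would choose the benchmark leader and slice its output. However, one missed or extra helix upstream gives you the wrong loop. Close relatives share errors, which can then look like subfamily differences. Even a highly ranked, profile-based tool can miscount around half of a familiar family.

Settle the topology first. Results conflict between labs, and rankings can reverse among GPCR sets, so try several algorithms on well-characterized members of each large subfamily in your pipeline.

Check membership against curated entries and cut off any targeting peptides, making the new N-terminus non-cytosolic wherever a signal peptide was removed. Give each predictor its per-protein accuracy (0 to 1) as a weight. Give about 20 to experimental topology from homologs with over 40% identity, over 80% query coverage and all helices aligned. Constrain a topology hidden Markov model using, at each residue, support = weight for the label / total weight.

Inspect split votes, low-confidence paths and counts other than seven. Then extract the segment between helices four and five, confirming that it is labeled non-cytosolic.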